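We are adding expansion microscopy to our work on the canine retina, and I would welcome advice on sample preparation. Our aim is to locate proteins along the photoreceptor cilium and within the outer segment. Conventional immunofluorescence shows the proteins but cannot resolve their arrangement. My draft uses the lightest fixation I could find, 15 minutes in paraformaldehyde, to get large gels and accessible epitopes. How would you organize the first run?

In expanded dog retina, outer segment preservation depends strongly on fixation, whereas expansion and the positions of centrin and CEP290 show no detectable difference between brief and day-long paraformaldehyde schedules. Your draft would therefore sacrifice outer segments without buying larger gels.

Build the run around fixing eyecups for 3 hours at 4% paraformaldehyde and another 24 hours at 2%. On the second day, isolate neural retina from 5 mm punches and leave it overnight at 37°C in 1.4% formaldehyde plus 2% acrylamide. On the third, soak it in monomer for 90 minutes before introducing initiators. Set the gel on ice for 45 minutes and at 37°C for 60, then complete 90 minutes of SDS denaturation at 95°C and expand.

Include rhodopsin and cone arrestin in your first staining, with unexpanded tissue as the reference for breaks and swelling. Many antibodies tolerate this fixation, but they may not be equally bright, so test weak ones under both schedules. Do not count on seeing fine rod actin filaments after expansion.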